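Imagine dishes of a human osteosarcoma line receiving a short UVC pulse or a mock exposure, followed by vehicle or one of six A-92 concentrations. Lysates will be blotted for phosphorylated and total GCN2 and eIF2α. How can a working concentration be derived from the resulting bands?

Each phosphoband reflects phosphate added minus phosphate removed. In UVC-treated U2OS cells, A-92 cancels the GCN2-dependent eIF2α rise while GCN2 Thr899 stays phosphorylated, possibly through leftover kinase activity. Requiring Thr899 to vanish therefore risks overdosing. Results vary by laboratory, so compare both bands in your series.

Take phosphorylated over total eIF2α and subtract the mock-exposed vehicle ratio. The remainder is the response to be eliminated. If Thr899 persists, start with the lowest concentration that puts this remainder near zero in both irradiated and mock-exposed dishes.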